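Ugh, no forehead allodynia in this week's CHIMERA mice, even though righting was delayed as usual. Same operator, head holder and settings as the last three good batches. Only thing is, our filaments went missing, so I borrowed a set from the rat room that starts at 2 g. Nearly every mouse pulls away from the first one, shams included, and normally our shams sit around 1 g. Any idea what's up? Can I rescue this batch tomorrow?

It's almost certainly the filaments. Starting at 2 g puts you above even your shams' threshold, so everyone withdraws and any allodynia is hidden. With the same operator, head holder and settings, and the usual righting delays, there's no reason to suspect the injury.

Yes, tomorrow should be fine if it's within your usual allodynia window. Borrow a mouse set covering about 0.008 to 2 g, check it on a balance, and rest the mice until then. Habituate as usual, then test blind with your normal starting filament, or 0.4 g for up-down.

Shams back near 1 g mean you can trust the comparison. If they're still jumpy from today's prodding, wait another 48 hours. If you can't find filaments in time, try acetone for cold allodynia, keeping it clear of the eyes. Exclude today's readings and record the shifted test day.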